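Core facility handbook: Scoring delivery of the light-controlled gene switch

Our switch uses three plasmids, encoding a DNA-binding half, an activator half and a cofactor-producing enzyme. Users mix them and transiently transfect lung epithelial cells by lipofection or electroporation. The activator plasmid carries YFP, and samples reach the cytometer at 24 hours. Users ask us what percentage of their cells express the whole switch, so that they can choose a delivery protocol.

1. Have users put a different bright reporter on each of the three plasmids. YFP vouches only for the activator, since uptake does not ensure expression. After lipofection, roughly half of expressing cells may lack something, and electroporation can leave far more incomplete.
2. Request single-plasmid samples, which let you unmix overlapping spectra.
3. Request three samples that each leave out one plasmid. Each defines the cutoff for its missing color.
4. Count live single cells exceeding all three cutoffs, and report this percentage separately from the percentage showing any color. Do not substitute calculations: multiplying individual efficiencies runs low, while Poisson estimates from copy number run high. Plasmid qPCR cannot establish co-expression either.
5. For each protocol, try both a fixed DNA total and full doses of every plasmid. Choose by triple-positive yield, brightness and survival, because raising the lipofection dose can harm cells without completing more switches.
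6. Repeat the measurement for each new cell line. The rough expectations above come from one line and unoptimized protocols, and dim reporters can hide complete cells.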